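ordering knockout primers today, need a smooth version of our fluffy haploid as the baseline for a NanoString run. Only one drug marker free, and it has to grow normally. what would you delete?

I'd delete the cell wall gene CIS3 (YJL158C), which can give smooth colonies while leaving expression, including FLO11, largely intact. Deleting FLO11 (YIR019C) is more reliably smooth, but can shift many genes, including its regulators TEC1 and MGA1, possibly through feedback. Your baseline would then carry changes that you could mistake for effects of smoothness.

cis3Δ may not be smooth or grow normally in every background, so order FLO11 primers too and make that strain separately with the same marker. If cis3Δ fails, try another structural gene, or use flo11Δ and report the differences as effects of deleting FLO11.

For today's order and the transformation:

- Replace the whole ORF with your free marker, using primers with 45 to 60 bases of flanking homology plus about 20 that anneal to the cassette. Keep the homology outside repetitive coding regions, and use your own strain's sequence if available.
- Order checking primers 200 to 400 bp outside each junction, partners inside the cassette, and a pair in a unique part of the ORF to confirm that no copy remains.
- If the strain already carries an MX cassette, the shared promoter and terminator allow marker swapping, so confirm that transformants retain the old resistance.
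- Transform about 1 µg of product by lithium acetate and recover for 3 to 4 hours in YPD. Typical selection is 200 µg/mL G418, 100 µg/mL nourseothricin or 300 µg/mL hygromycin. If targeting fails, extend the arms to about 500 bp by fusion PCR.

If you actually want the program upstream of FLO11 turned down, I'd delete FLO8, accepting that its other targets will change too. TEC1 is better if your question concerns the filamentation MAPK pathway, although smoothness depends more on background.

Keep two or three independent transformants and check their growth and morphology beside the parent on your assay medium, since fluffy strains can also turn smooth through aneuploidy. Colony edges may stay irregular. Harvest at the same age from one batch of plates. In the NanoString run, check that FLO11 counts stay fairly close to the parent's in cis3Δ. In flo11Δ they should fall to background, which is a handy identity check, but leave probes for deleted genes out of any smoothness score.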